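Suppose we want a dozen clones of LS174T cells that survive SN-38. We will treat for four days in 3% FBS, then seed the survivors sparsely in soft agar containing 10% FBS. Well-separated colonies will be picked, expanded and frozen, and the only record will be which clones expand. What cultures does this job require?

A colony appears when a cell survives harvest and can grow unattached, so counts can reflect preculture as well as drug. Anecdotal experience suggests that days in 3% FBS weaken untreated LS174T growth in agar. A treated-to-untreated ratio could then exaggerate a gain, which is why claims of new ability need an untreated 10% FBS control too.

Here there is no ratio. The agar only separates clones, and each picked colony comes from a survivor whatever untreated cells would do. The treated culture is therefore sufficient, so plate it, pick and expand.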